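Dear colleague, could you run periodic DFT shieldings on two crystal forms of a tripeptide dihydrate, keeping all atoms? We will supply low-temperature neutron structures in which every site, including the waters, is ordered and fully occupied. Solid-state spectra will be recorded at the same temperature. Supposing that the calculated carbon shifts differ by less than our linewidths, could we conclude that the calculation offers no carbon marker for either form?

Misplaced hydrogens would be the standard objection, but neutron structures locate them well. Your plan does resemble a riskier one, in that it compares states using very few fixed arrangements of their surroundings. If those arrangements are random draws from something mobile, they add scatter that conceals real differences. For dissolved peptides with about five snapshots per state, explicit waters can remove most of the distinction. The evidence is mixed, so test that if you move to solution work.

That problem requires water positions that vary by chance from one input to the next. Yours occupy defined lattice sites, the same ones present during the measurement. They belong to the structures being compared, and supply no snapshot scatter that could mask a marker.

So yes, that result would mean that this calculation predicts no resolvable carbon marker. I will keep all the waters, use identical settings for both cells, and compare the shifts site by site against your linewidths.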